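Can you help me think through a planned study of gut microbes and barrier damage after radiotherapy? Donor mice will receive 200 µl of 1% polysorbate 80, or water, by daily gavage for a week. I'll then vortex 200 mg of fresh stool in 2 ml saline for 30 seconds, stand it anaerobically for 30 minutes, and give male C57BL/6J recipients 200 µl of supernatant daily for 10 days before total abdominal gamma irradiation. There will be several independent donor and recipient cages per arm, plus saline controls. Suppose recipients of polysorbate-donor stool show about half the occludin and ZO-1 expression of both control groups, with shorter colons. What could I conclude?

Let's follow the polysorbate first, since any that reaches recipients could act on their gut directly. Each donor swallows about 2 mg a day. In the small intestine, lipases cleave much of it, the fatty acid is absorbed, and mainly the polyoxyethylene sorbitan portion travels on. Suppose we ignore that breakdown and put the whole dose into roughly 1 g of daily stool. Each recipient gets the extract of about 20 mg of stool, so it receives roughly 40 µg, or 2% of the donor dose. Even a severalfold peak in freshly collected pellets leaves a small fraction, and intact detergent will be lower still. For carryover to halve junction protein expression, that residue would have to be remarkably potent, so we can regard it as unlikely.

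Now let's follow a bacterium. It leaves the colon, meets some oxygen during collection and vortexing, and then rests anaerobically for half an hour. Coarse debris settles while most free bacteria stay suspended. It then faces stomach acid and an established resident community. Some sensitive anaerobes will die, but fresh material given daily for ten days provides repeated exposure to many live organisms. These losses apply to both donor arms and would tend to weaken a difference. The water-donor arm also accounts for receiving stool at all.

We could therefore conclude that polysorbate exposure changes donor stool in a way that transfers worse intestinal injury to irradiated recipients, with altered microbiota the likeliest cause. The supernatant also contains microbial products, so attributing the effect specifically to live, engrafted bacteria would take a sterile-filtrate comparison and recipient profiling. Lower occludin and ZO-1 with shorter colons support barrier damage, although leakiness itself needs a permeability assay, and unirradiated recipients would show whether any damage precedes irradiation.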